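When are identical test conditions not enough? C57BL/6J mice learn to fear a tone more readily after watching others receive shocks with it. Housing the observers alone from a day beforehand, which might be expected to sharpen their interest, instead weakens their later learning. The reason is unknown.

In yeast, the ADH2 promoter works strongly during growth on ethanol, but weakly when minimal-medium cultures turn to their own ethanol after using up glucose, possibly because protein synthesis is then limited. In each case, the approach to the test helps to determine the response.

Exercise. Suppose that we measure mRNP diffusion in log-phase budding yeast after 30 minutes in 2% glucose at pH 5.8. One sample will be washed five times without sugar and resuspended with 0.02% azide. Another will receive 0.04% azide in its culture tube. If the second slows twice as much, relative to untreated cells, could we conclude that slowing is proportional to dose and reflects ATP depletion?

Solution. The samples differ in their immediate past as well as their dose, and physiological states can outlast whatever produced them. Washing corresponds to isolation or glucose exhaustion, and azide to the test that follows. The direction must be learned from this system, where washing, despite seeming an extra stress, weakens the response.

Even at 0.02% in both samples, direct addition slows mRNPs by about 60%, compared with about 30% after washing. The whole twofold difference could thus arise without any effect of dose. It need not reflect ATP either, since direct addition acidifies the cytosol more, which may explain the gap.

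Neither conclusion follows. Run both doses by both routes, with untreated and washed-then-refed controls at the same medium pH. Measure ATP by luciferase, cytosolic pH with pHluorin, and cell volume, and assess the effect of dose only among samples that received azide in the same way.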